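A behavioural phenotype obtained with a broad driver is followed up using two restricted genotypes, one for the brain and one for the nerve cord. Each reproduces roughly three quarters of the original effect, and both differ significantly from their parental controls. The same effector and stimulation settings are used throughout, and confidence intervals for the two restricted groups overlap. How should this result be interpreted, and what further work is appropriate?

Manipulating either population appears sufficient for much of the effect. The fractions needn't sum to one, since behaviour can saturate and pathways can converge. Overlapping intervals don't establish equality, so estimate the difference directly.

The main alternative is that both genotypes share the responsible neurons. A cord line made with a teashirt flip-out, for example, can retain a few brain cells, depending on the driver. Image the effector in brain and cord for each, looking for misplaced cell bodies and remembering that ascending and descending axons legitimately cross the boundary. If cells are shared, tighten the intersection and retest.

If expression is clean, report that both regions can drive the phenotype. To go further, compare all three genotypes at weaker stimulation, where additive effects would support a ceiling, and silence each population to ask whether it is normally required.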